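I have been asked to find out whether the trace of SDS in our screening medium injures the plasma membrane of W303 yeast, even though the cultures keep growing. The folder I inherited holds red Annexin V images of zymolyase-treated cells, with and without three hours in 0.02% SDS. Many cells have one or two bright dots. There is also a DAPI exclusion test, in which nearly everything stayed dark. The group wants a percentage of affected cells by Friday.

Those dots won't all be injuries, since healthy yeast expose phosphatidylserine at bud scars. I need new images with Calcofluor white added. I'll discard dots on chitin rings, which are scars, but keep dots on chitin spots, because wounds collect chitin too. My number is the percentage of cells with any dot outside a ring, treated versus mock. Evidence for scar staining is limited, so I'll check it in the mock.

Dark DAPI cells may simply have resealed. I'll repeat that test on both groups with and without 20 mM EGTA to block calcium-dependent repair.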